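Can a tightly binding antibody miss an abundant protein? Small antibodies with nanomolar affinity for the complement protein C1r can give almost no signal in serum. There C1r sits in a calcium-dependent assembly that probably conceals their sites, and adding EDTA to withdraw the calcium makes it detectable. Strong binding to an exposed site does not guarantee entry to a crowded one.

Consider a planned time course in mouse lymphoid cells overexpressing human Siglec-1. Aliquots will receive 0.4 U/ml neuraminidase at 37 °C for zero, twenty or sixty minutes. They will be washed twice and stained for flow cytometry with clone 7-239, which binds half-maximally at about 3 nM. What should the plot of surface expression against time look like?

The target's binding partners are being removed while its amount is being followed. As partners leave, sites open up, and a constant population yields a growing signal. Siglec-1 corresponds to C1r, the sialic acids it binds on its own cell to the rest of the assembly, and neuraminidase to EDTA. The starting point will therefore be too low, and later points could be mistaken for delivery of fresh receptor to the surface.

Expect 7-239 staining to be higher by sixty minutes, though the size and speed of the rise must be measured. It does not establish that there is more Siglec-1. What the analogy cannot tell us is that clone 7D2, which likewise blocks ligand binding, responds only slightly and so tracks abundance better.

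Include a buffer-only aliquot at each time, and stain separate tubes with the two clones. Plot treated over buffer-only median fluorescence for each, after background subtraction. Use the 7D2 curve for approximate expression, and the 7-239 ratio divided by the 7D2 ratio as an uncalibrated index of unmasking.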